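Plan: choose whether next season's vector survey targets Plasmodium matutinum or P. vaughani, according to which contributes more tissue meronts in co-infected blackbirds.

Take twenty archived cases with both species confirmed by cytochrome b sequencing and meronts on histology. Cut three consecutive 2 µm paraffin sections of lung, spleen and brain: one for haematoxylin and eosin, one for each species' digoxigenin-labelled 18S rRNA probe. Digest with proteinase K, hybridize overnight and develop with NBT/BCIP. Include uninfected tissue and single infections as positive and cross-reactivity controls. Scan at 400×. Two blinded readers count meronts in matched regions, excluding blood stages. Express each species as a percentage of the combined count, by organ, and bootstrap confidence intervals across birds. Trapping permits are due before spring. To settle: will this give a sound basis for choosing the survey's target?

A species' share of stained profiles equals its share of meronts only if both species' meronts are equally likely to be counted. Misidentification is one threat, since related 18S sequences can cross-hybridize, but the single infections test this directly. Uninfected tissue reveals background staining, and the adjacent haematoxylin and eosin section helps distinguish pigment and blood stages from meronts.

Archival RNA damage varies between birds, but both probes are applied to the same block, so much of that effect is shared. Has anything shown that the two probes are equally sensitive? Dividing by the combined count assumes so, and the assumption feels safe because rRNA is abundant, the chemistry is identical and both positive controls stain. Yet staining in a control shows only that a probe finds some meronts. It does not give the fraction found in a co-infected bird, and whatever one probe misses raises the other species' share.

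Whether such losses really occur cannot be worked out from the design. Experimental results, so far few, indicate that they do: despite good controls, the two species counts often sum to less than a genus-wide count, inconsistently between birds and for uncertain reasons. The planned percentages could therefore select whichever parasite is easier to stain.

Add one adjacent 2 µm section with a genus-wide Plasmodium probe for each organ of every bird, about sixty in all. Use its meront count as the denominator and keep the shortfall unassigned. Target one species only if it still clearly leads when every unassigned meront is credited to the other, and survey both if it does not.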